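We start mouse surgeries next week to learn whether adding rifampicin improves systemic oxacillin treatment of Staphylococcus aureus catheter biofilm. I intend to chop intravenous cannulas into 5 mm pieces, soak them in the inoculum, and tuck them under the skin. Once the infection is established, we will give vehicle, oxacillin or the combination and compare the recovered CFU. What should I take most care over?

Slice the cannula pieces lengthwise before they enter the inoculum, and implant them with the open groove facing down, touching tissue. Do this in all three arms, checking for flipped pieces before you suture.

Left whole, they have no circulation through them and fill with tissue and immune cells. Bacteria within may then survive simply because little antibiotic arrives, making an effective regimen look like vehicle.

The advantage is not firmly established and may differ between your drugs, so add some whole pieces to a preliminary run to gauge it.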